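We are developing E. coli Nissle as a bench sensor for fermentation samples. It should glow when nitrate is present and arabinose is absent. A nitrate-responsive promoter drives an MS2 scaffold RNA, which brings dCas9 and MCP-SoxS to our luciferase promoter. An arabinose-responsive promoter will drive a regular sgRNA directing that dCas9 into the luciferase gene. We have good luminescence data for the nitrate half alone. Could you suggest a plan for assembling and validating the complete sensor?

A quick assembly could report that nitrate is absent when it is plentiful. Regular sgRNA appears to load into dCas9 more effectively than scaffold RNA does, and it can suppress activation without having any target. Since your guides converge on one gene, leak from the arabinose promoter alone might leave the sensor almost dark.

Roughly, the activator's share of dCas9 is Ka·A/(1 + Ka·A + Kr·R). A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. A large Kr lets a trace of repressor take over.

1. Make the decisive change first by putting both spacers on one scaffold, such as b2 with a single 3′ MS2 hairpin.
2. Direct the nitrate guide about 81 bases upstream of the transcription start. Direct the arabinose guide downstream of the promoter, where it represses even with SoxS attached.
3. Express enough MCP-SoxS to serve both. Watch the blank, since modelling predicts that more will raise background along with signal.
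4. Choose tight promoters of moderate strength, as two matched guides can still fill all the dCas9.
5. Record luminescence per cell density with neither input, nitrate only, arabinose only and both. Confirm that your downstream position really switches the light off.
6. Repeat with a luciferase construct lacking the repressor's binding site. Arabinose should now make no difference to activation. If it lowers the signal, weaken that guide's expression and recheck shutoff in the sensor.
7. Compare the two constructs with nitrate only. Poor activation confined to the one with the site points to leak.

Trimming four bases from the sgRNA spacer is unlikely to rescue a jointly controlled gene. Extra dCas9 is predicted to help only partly and becomes toxic at high levels.

Experience varies among labs, and the affinities have not been measured, so rely on steps 5 to 7 to establish what happens in Nissle.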